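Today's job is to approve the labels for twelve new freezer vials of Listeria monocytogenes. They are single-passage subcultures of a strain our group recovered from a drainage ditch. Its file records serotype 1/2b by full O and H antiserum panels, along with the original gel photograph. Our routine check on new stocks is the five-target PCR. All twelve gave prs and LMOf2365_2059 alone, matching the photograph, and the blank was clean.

I should think about what these bands are being asked to prove. For an unknown ditch isolate, I would not write 1/2b on their strength alone. A 4b strain from ST782 looks identical because it has no LMOf2365_1900. So does a 1/2a strain that has shed lmo0737 and acquired LMOf2365_2059. Running more gels would never separate them, and I would need genome relatedness or serology.

But this strain's antigens have already been tested directly, with both panels. The O result rules out 4b, and the H result rules out 1/2a. The misleading patterns are inherited features of particular strains, and I have no reason to expect one passage to change this strain's serotype.

My PCR only has to show that the new stocks are consistent with their parent, and it does. Sequencing them or repeating the serology would answer a question that is already settled.

I will approve all twelve labels as 1/2b, log today's result as profile IIb, and cite the parent's serology as the basis for the serotype.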